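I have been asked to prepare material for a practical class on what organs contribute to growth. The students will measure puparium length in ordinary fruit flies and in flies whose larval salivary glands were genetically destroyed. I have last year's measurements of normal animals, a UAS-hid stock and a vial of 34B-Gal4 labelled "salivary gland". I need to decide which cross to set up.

The class needs puparia, so I cannot go by that label. With hid, 34B yields no surviving larvae, and neither do AB1, C147 or T155, presumably because essential cells elsewhere die too. I will order GawB-derived hsp70-Gal4 for the hid cross. Left unshocked, it stays on in the larval glands and destroys them, yet the animals can pupariate if I supply fresh yeast paste and keep it moist. I will hold cultures at 25°C, away from classroom lamps, since 30°C or more risks Gal4 induction everywhere. I will check gland loss and yield beforehand.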